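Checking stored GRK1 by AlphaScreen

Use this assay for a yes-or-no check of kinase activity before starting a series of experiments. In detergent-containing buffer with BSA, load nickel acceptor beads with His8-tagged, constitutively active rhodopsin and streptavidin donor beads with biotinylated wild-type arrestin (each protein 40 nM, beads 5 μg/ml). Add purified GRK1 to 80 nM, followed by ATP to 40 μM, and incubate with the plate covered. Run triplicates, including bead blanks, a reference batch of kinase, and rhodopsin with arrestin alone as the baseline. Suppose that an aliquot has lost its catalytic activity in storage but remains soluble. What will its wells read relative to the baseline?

Let's start with what makes light: arrestin has to bind rhodopsin and bring the two beads together. Wild-type arrestin strongly prefers receptor that is both active and phosphorylated. Our mutant supplies the active conformation, so we expect weak binding at baseline and much more once GRK1 adds phosphates.

Could dead kinase raise the signal just by being there? It would have to bridge the beads or stabilize the rhodopsin-arrestin complex. Nothing described gives it a biotin handle for the donor beads, and BSA and detergent suppress nonspecific sticking. It also uses the same cytoplasmic face of rhodopsin as arrestin, so we would expect competition rather than help. A rise resembling phosphorylation is therefore unlikely.

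Could that competition pull us below baseline? GRK1 would need to occupy much of the receptor, but its affinity in detergent is modest, roughly in the micromolar range. At 80 nM, we estimate occupancy of roughly a tenth or less, which would barely dent an already low signal.

So we expect the inactive aliquot to read at about the rhodopsin-plus-arrestin baseline, well below the reference kinase. Provided the reference gives its clear rise, we can score that aliquot as a no.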